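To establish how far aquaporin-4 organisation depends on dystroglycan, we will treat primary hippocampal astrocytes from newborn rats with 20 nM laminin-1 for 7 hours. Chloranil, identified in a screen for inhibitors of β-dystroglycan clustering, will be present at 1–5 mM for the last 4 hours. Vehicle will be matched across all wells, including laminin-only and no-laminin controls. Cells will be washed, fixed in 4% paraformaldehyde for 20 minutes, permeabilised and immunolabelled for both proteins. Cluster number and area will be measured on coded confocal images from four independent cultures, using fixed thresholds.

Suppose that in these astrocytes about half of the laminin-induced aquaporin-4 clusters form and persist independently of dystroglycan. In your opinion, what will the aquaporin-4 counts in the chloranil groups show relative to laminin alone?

Let's follow aquaporin-4 from the membrane to the count. After three hours of laminin, we have clusters forming, half of them independent of dystroglycan. A selective inhibitor could remove at most the other half of the induced clusters.

Now we add chloranil at 1–5 mM. It is a strongly oxidising, electrophilic quinone that consumes glutathione and modifies proteins. Such compounds typically injure cells at tens to hundreds of micromolar. Poor solubility will limit the dissolved dose, but precipitate keeps replenishing it, so four hours should severely damage or kill these astrocytes. Both kinds of cluster depend on intact membrane and cytoskeleton.

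Next we wash, and detached cells and shed membrane leave with their aquaporin-4. We then fix and label damaged remnants, where fixed thresholds may miss dim clusters or count debris. Matched vehicle and coded images correct none of this.

We should therefore expect counts well below the halfway level, probably near or below the no-laminin baseline, with little dose dependence and perhaps unscorable wells. Dystroglycan would fall too, falsely suggesting almost complete dependence. We should titrate in the micromolar range, checking membrane integrity, cell retention and total aquaporin-4, and use dystroglycan knockdown to estimate the dependent fraction.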